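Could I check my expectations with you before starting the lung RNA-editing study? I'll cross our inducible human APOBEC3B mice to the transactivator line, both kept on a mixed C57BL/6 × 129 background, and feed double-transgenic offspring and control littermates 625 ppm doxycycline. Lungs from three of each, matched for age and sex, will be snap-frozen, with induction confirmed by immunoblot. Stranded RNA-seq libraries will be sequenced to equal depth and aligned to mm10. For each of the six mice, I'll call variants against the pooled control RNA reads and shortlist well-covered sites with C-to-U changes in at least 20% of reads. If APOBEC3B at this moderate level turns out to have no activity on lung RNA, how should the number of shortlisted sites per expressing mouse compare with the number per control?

An RNA variant caller sees only base differences, so an edited C and an inherited C-to-T allele look the same. C57BL/6 and 129 differ at millions of positions, and each of your littermates inherits a different mosaic. Since mm10 is C57BL/6, expressed 129 alleles will appear in roughly 50% or 100% of reads, comfortably above your 20% cutoff.

At first I'd expect that to add equal noise to both groups. But the comparison isn't symmetrical, because each control is part of the pool it is tested against. A variant carried by just one heterozygous control still makes up roughly a sixth of the pooled reads, so the caller will tend to reject it as shared. An expressing mouse contributes nothing to the pool. Wherever it carries a 129 segment that all three controls lack, its C-to-T alleles pass as new edits. With only three controls, such segments are likely, and each can span many expressed genes. Selecting for the transgenes can also bring along flanking variants shared by all three expressing mice.

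So even with no editing, I'd expect more shortlisted sites per expressing mouse, with controls at or near zero if the caller requires absence from the pool. The excess could be tens to hundreds of sites, though that is a rough guess that depends on how much variation still segregates. Equal depth and confirmed induction won't prevent it.

I'd save DNA from every mouse and keep only sites where that animal's genome is homozygous C, using exome or genome sequencing, or amplicons for a short list. Also remove known strain SNPs and call all six mice against the reference in the same way. Inherited variants will cluster in chromosomal blocks and come with a similar excess of U-to-C changes, whereas real APOBEC3B editing should favour UC contexts and be absent from the DNA.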